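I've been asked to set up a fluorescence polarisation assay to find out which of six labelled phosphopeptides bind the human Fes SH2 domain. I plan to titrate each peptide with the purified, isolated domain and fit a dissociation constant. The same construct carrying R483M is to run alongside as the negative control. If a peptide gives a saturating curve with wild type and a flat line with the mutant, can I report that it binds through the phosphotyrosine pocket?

What do I need from this control? It has to lack phosphotyrosine binding, and R483M does. I remember that the substitution also moves the amide NMR signals of G463 and E469 in the isolated domain, even with no peptide present. Those residues belong to the surface through which the SH2 domain supports the kinase. That would matter if I were explaining a fall in Fes activity, since either lost binding or a weakened contact might be responsible.

My wells, though, will contain only an SH2 domain and a peptide. There is no kinase domain to activate, and the readout is binding itself. Whatever those shifts mean for catalysis, they don't change how I read these curves.

So I'll run the ordinary titrations, with the same buffer, peptide concentration and protein range for both constructs, and peptide-only wells for the baseline. Where wild type saturates and R483M stays flat, I'll report pocket-dependent binding and give the fitted wild-type dissociation constant.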